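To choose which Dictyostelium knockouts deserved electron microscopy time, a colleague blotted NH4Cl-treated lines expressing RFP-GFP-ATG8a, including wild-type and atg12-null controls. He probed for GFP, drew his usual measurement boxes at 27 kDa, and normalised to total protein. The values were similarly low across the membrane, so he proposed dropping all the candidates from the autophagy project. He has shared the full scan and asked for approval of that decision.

Keep the candidates until the scan is remeasured, because these values do not even separate the controls. Cleavage of this reporter can leave the fluorophores linked at about 54 kDa without yielding detectable free GFP, so his boxes probably missed the product. Using background-subtracted intensities, calculate 54 kDa signal / (54 kDa signal + full-length 70 kDa signal). Since fragment patterns can vary with the construct, confirm that the smaller band also contains RFP and diminishes without ATG12. Then book microscopy for knockouts whose fractions repeatedly fall below wild type.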